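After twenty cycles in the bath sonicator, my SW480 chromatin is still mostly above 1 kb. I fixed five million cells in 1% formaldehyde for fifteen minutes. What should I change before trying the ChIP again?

I would first cut fixation to 8 to 10 minutes at room temperature, since fifteen can make chromatin harder to shear. Use fresh, methanol-free 1% formaldehyde, quench with 125 mM glycine for five minutes, and wash in cold PBS.

The next suspect is incomplete lysis or an overly concentrated sample. Isolate nuclei, then lyse five million cells' worth in about 300 µL of 1% SDS, 10 mM EDTA and 50 mM Tris, pH 8, with protease inhibitors for ten minutes. Keep it cool without letting the SDS precipitate, and dilute tenfold before the IP.

Weak energy transfer is also possible. Use the manufacturer's recommended tubes, volume and water level, keep the bath at 4°C, and run on high for 30 seconds on and 30 off, spinning down every five cycles.

Before committing antibody, take aliquots at 10, 20, 30 and 40 cycles. Reverse crosslinks at 65°C for at least four hours, treat with RNase and proteinase K, and purify before running the gel. Crosslinked chromatin runs misleadingly large, so if you skipped this, recheck your existing sample first. Choose the fewest cycles giving mostly 200 to 500 bp.

If it still resists, try a probe or focused sonicator, or micrococcal nuclease followed by brief sonication, which works particularly well for histone marks.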